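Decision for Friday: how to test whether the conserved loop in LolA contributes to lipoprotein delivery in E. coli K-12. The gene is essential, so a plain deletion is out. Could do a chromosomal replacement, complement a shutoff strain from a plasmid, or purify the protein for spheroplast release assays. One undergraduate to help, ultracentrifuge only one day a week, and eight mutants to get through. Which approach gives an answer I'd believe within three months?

Complement the shutoff strain from a plasmid. It handles eight mutants in parallel, tolerates lethal ones and barely needs the ultracentrifuge.

Put chromosomal lolA under arabinose control and express variants at near-native levels from a low-copy, IPTG-tunable plasmid, since overexpression hides partial defects. LolA is reused, so native levels might too. Before calling the loop dispensable, retest at the lowest expression where wild type still grows normally. Spot dilutions on 0.2% glucose versus arabinose, with and without SDS/EDTA, alongside wild type and empty vector. Allow enough generations for the empty vector control to stop growing, and blot periplasmic LolA to confirm matched levels and exclude unstable mutants.

Growth alone doesn't demonstrate delivery, so follow the two or three most informative mutants with sucrose gradients, blotting for Lpp retained in the inner membrane and for LolA stuck on either membrane. Harvest before cells lyse.

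Keep chromosomal replacement for confirming mild, viable alleles, and spheroplast assays for later asking whether release is the defective step.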